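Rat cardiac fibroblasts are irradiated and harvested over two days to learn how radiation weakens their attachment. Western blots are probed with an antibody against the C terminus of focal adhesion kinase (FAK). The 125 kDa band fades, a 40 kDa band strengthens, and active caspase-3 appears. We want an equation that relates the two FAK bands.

Let P be full-length FAK and S the small species. Cleavage supplies S at rate kP. DNA damage can also induce FRNK, FAK's C-terminal region expressed from an internal promoter, at rate s. With decay constant d,

dS/dt = kP + s − dS.

Meanwhile, P can fall through unrelated degradation. Opposing trends are therefore possible with k = 0, even while caspases are active.

To isolate s, make P zero. Disrupt an upstream FAK exon, sparing FRNK's transcription unit, and irradiate again. If S still rises, it has a source other than cleavage. Do this before seeking cut sites.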